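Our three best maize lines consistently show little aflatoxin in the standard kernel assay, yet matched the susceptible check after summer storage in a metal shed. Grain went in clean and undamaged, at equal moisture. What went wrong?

Most likely, the shed was too hot for the resistance. The standard assay tests living kernels for about a week near 31°C, which says little about months of hot storage. I'd consider three causes, which can act together.

1. Heat weakened the kernels' defences. Resistance can fail within days at 35°C, while the fungus still makes abundant aflatoxin, though how many lines do this is uncertain. Prolonged heat also ages the living embryo, on which resistance partly depends. Shade and aerate the store, and keep breeding seed cold.

2. The grain got wetter. Temperature swings under metal cause condensation, and aflatoxin production means some grain was damp enough, roughly 15% moisture or more. Dry to 12 to 13% and use hermetic bags on pallets, away from the walls.

3. The shed's strains are more aggressive than your assay isolate. If so, add them to your screen.

Start with germination tests and moisture and temperature readings from the top, edges and centre of each lot. Poor germination suggests ageing, although mould also causes it, while toxin concentrated in damp spots suggests rewetting.

To confirm, assay viable reserve seed at 31°C and 35°C side by side, including the susceptible check. If your lines rise to match it at 35°C, screen all candidate parents at both temperatures. To test ageing, hold clean, dry seed sealed at 40 to 45°C for two to four weeks, then assay it beside unheated seed. If that closes the gap, add that step to your screening. Otherwise, try shed isolates and a longer trial at about 85% humidity. The lines may still be valuable for preharvest resistance.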